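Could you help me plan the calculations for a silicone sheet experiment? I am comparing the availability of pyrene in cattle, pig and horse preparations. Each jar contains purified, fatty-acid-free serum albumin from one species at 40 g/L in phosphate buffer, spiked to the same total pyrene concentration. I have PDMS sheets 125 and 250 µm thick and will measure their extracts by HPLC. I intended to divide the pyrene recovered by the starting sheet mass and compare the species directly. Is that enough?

Yes, that calculation is right for these samples.

It falls short when sheets sit in tissue homogenates, where they absorb lipid along with the contaminant dissolved in it. That uptake can differ twofold or more among organs without following their fat content, so each sheet then needs correcting by its own weight gain. Your jars hold purified, fatty-acid-free albumin in buffer. They contain no lipid for the silicone to absorb, so you can go ahead as you intended.

1. Wash the sheets in solvent, let them dry, and note each starting mass, m.
2. Choose small sheets and enough solution that the silicone takes less than 5% of the pyrene in a jar. Set up replicate jars for each species, along with unspiked procedural blanks.
3. Shake the sealed jars gently in the dark at one temperature. Use both thicknesses, and choose the exposure time from a preliminary time series.
4. Remove the sheets, rinse off the protein solution with a little water, and blot them dry. Extract them and quantify the pyrene.
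5. Subtract the blank to obtain the amount A, and calculate the polymer concentration as C = A/m.
6. Confirm that thin and thick sheets give the same C. If the thick ones read lower, check depletion by comparing A with the amount spiked, and extend the exposure if depletion is acceptable.
7. Compare C between species, treating the jar as the unit of replication, and report ratios with confidence intervals.

At equilibrium, C is proportional to the freely dissolved pyrene concentration. Because your buffer, temperature, protein concentration and total pyrene are matched, a lower C means that the albumin binds pyrene more strongly. If you also want the free concentration itself, divide C by pyrene's PDMS/water partition coefficient at your working temperature.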